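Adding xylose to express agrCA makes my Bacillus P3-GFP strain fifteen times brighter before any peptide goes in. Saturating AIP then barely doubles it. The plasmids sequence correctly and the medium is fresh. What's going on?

My best bet is basal activity from making too much AgrA. Excess AgrA can drive P3 without peptide, helped by basal AgrC activity or phosphorylation from acetyl phosphate. That leaves AIP little to add, so a correctly built Bacillus reporter may only double even if the same circuit responds strongly in its native species.

Titrate xylose first. Try 0, 0.005, 0.02, 0.05, 0.2 and 0.5%, each with vehicle and saturating AIP, follow GFP/OD for three to four hours, and read again at your usual endpoint. Choose the level with the best fold induction, which may be no xylose at all, since promoter leak can supply enough protein. Avoid glucose, which interferes with xylose induction. If background falls faster than the AIP signal as you reduce xylose, you have your answer.

Two other causes are worth checking on the same plate. The detector could be nearing saturation and compressing the response, so confirm that a bright well diluted fourfold reads a quarter as much after blank subtraction, and lower the gain if it doesn't. Also give xylose to a strain carrying only P3-GFP. If that brightens, you have a host or metabolic effect and should switch inducer. If the two cassettes share a plasmid, check the map for readthrough from the xylose promoter into GFP, which a strong terminator should fix.

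If no xylose level gives a useful window, integrate agrCA as a single copy at amyE or lacA, or weaken the agrA ribosome binding site. A strain expressing AgrA alone will tell you which protein to turn down: if it's just as bright, reduce AgrA, and if it's dim, reduce AgrC. The fallback is separate inducible promoters so you can tune each independently.

If you plan to test inhibitors, run them both alone and against AIP at your chosen xylose level. Some peptides that inhibit agr natively can activate a Bacillus reporter on their own, so confirm important results in the native species.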